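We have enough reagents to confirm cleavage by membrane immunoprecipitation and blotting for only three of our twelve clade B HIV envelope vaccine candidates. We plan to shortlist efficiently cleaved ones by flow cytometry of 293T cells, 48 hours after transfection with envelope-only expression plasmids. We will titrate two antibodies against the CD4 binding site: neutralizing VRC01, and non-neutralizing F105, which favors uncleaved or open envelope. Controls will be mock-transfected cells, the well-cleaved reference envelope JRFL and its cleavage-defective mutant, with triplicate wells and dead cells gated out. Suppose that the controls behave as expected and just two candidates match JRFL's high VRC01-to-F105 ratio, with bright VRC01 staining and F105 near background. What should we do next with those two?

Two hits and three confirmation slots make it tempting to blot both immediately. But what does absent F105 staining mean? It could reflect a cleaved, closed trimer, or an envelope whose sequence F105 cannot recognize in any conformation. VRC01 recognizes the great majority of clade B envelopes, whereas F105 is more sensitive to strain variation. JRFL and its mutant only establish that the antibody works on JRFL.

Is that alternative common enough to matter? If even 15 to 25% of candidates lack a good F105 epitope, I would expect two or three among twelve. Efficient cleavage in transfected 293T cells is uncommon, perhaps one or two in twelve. Those figures are only guesses, however, and the useful question is whether settling them would change what I do. If I found that F105 bound a candidate's free gp120, I would still need the blot to establish cleavage. If it did not bind, cleavage would be unknown, and I would need the same blot. That measurement separates gp120 from gp160 by size, so a missing F105 epitope cannot fool it. With two hits and three slots, neither displaces a better candidate.

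Could the ratios just be noise from poorly expressed envelopes? That would worry me if both antibodies stained dimly. Here VRC01 is bright, so there is plenty of surface envelope with an accessible CD4 binding site. The weak F105 signal is a real contrast, supported by titration and by controls that behaved properly.

I would take both straight to membrane immunoprecipitation and blotting as planned, looking for gp120 with little remaining gp160. They are likely to be well cleaved, and I am confident that confirming this is the right use of the reagents.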